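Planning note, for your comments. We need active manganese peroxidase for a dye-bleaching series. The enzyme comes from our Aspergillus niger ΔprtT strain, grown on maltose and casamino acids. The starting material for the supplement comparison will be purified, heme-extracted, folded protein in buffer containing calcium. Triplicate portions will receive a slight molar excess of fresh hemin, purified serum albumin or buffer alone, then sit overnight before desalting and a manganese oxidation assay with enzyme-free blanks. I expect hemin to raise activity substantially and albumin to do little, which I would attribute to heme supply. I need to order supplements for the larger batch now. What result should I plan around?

The main question is whether albumin could raise activity without supplying heme. In a growing Aspergillus culture it might, by diverting proteases or reducing losses of secreted enzyme to surfaces. Your comparison, though, starts with purified protein from a strain with reduced protease production. Secretion is over and little protease should remain. Even if albumin keeps more protein in solution, what it preserves is apoenzyme, which cannot oxidize manganese.

Could the added hemin fail to reach its site? Some will aggregate or stick to the tube, but fresh material in slight excess and an overnight incubation favour uptake. Manganese peroxidase needs its disulfides and structural calcium, and you are starting with folded protein in calcium buffer. Extraction may have damaged a fraction, which would limit recovery without reversing the ranking. Albumin binds heme, but it is in separate tubes and cannot compete with the hemin treatment. Any traces it carries should be small beside a stoichiometric dose.

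At desalting, the reconstituted enzyme should elute with its heme bound, while most unbound hemin is left behind. A little may travel with the protein and escape correction by the blanks, but stray hemin is a poor catalyst of manganese oxidation compared with the enzyme, so it is unlikely to mimic a large recovery. Any holoenzyme that survived extraction will show up in the buffer arm and set the baseline for all three.

I would plan around your expectation, with a substantial increase from hemin and albumin close to buffer alone. I am quite confident of that ordering, though less so of the fraction of native activity you will recover. Heme supply is the reasonable explanation in this design, so go ahead and order hemin for reconstituting the larger batch.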